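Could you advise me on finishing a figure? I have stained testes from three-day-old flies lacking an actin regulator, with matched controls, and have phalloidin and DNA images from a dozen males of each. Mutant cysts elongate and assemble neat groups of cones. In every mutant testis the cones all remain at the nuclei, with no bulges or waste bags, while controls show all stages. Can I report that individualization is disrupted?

Yes, your staining supports that. Phalloidin gives false reassurance when cones travel normally but fail to enclose spermatids or clear cytoplasm, so lines that look normal need electron microscopy. Your cones never leave the nuclei, which makes the failure directly visible. Go ahead with the standard counts of assembled cone groups, moving groups and waste bags. Plot them per male beside the controls, and show representative images. Report that individualization is disrupted, with cones assembling but failing to progress, without claiming that this proves a direct role for the protein.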